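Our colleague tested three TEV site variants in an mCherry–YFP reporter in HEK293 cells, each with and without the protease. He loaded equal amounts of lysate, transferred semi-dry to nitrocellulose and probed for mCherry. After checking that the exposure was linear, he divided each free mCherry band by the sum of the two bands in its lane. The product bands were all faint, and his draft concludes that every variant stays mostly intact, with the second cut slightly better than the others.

The conclusion that the reporters stay mostly intact is not yet supported. His calculation treats free mCherry and the fusion as equally detectable, but it can understate cleavage by fivefold or more. Broad trends may survive, although close variants could swap rank.

He should first blot those lysates with anti-GFP and calculate the fractions from the YFP side. Disagreement would reveal bias, whereas agreement means less if the fragments are similar in size. He should also measure FRET loss between uncleaved and fully cleaved controls, which bypasses transfer.

His existing lanes offer a quick check. With U as precursor signal, 1 − U(with protease)/U(without) estimates cleavage if expression matches, though it includes degradation and resolves small losses poorly.

For a corrected value, he should run equal amounts of fully cleaved and uncleaved reporter together. With P as product signal, k = P(fully cleaved)/U(uncleaved), and f = P/(P + kU). Evidence for the bias is sparse and its cause unproven, so k must be his own. Meanwhile, the draft should report signal shares and say that cleavage may be much greater.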